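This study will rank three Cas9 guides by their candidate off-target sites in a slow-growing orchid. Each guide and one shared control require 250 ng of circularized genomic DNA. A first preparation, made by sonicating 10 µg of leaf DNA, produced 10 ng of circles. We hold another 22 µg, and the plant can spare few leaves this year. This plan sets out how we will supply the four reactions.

A hasty extrapolation would demand a milligram of DNA, wrongly treating 0.1% recovery as fixed. Recovery can depend heavily on fragmentation, and replacing sonication with enzymes may raise it to several percent.

Before cutting more leaves, we will enzymatically fragment 4 µg in EDTA-free buffer to about 300 bp and circularize it as before. Recovery will be calculated as circle mass divided by input mass, and total input as 1,000 ng divided by recovery. At 5%, 20 µg would suffice. Evidence for the gain is limited, so our pilot will determine whether further harvesting is necessary.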